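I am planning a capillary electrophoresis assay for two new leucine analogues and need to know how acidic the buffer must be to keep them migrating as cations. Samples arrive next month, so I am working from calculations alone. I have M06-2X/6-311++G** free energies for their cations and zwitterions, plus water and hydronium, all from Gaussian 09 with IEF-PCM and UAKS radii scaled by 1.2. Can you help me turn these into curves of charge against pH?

What catches my eye is IEF-PCM paired with UAKS, with no measurement anchoring the results. That combination can overestimate pKa by a couple of units, so you could choose a buffer in which your supposed cations are almost entirely zwitterions. The treatment of electron density leaking from the cavity seems partly responsible.

Before plotting, repeat every single point, water and hydronium included, using charge-compensated D-PCM. The route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, and the trailing PCM block needs `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Switching models without that last setting forfeits the improvement, so find the compensation in the log, along with cavitation, dispersion and repulsion. Your present basis and thermal corrections can stay.

Next obtain ΔG for cation + H2O → zwitterion + H3O⁺ in kcal/mol, at 298 K and 1 M throughout. Then pKa = ΔG/1.364 − 1.74, and the mean charge in acidic buffer is 1/(1 + 10^(pH − pKa)).

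The curves may still be displaced by a unit or so. Validation is limited, so calculate leucine as a control and favor the acidic end.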